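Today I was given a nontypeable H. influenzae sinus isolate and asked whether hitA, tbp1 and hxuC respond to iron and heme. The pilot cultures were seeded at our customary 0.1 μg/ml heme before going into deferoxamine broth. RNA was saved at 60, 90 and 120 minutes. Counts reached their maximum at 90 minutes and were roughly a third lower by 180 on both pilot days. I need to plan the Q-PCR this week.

RNA from heme-starved cells can be unusable while viable counts are still at their best. The late loss therefore makes me doubt the 90-minute tubes, and since the onset is unknown, I cannot assume that 60 minutes is safe either. I should fix the seed before relying on any of them.

I will grow seeds for two hours at 37°C in brain heart infusion with 10 μg/ml NAD and 0.1, 0.5 or 2 μg/ml heme. The highest is my best guess for this isolate. After one wash in PBS with 0.1% gelatin, I will inoculate about 2 × 10⁷ CFU/ml into heme-free broth containing NAD and 150 μM deferoxamine, then plate half-hourly to 180 minutes.

I want the lowest seed level at which counts hold and independent cultures give matching RNA and transcript yields at all three times. The three targets should rise, then drop when I restore iron and heme, while ompP2 stays flat. Only then will I report 2^(−ΔΔCt), normalizing to gyrA and subtracting replete from depleted.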